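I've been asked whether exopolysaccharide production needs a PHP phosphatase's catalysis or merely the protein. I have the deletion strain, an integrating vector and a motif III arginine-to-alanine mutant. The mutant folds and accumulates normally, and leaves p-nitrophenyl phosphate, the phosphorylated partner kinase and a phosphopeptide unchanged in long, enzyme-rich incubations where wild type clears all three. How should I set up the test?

The usual fear is that a substitution wrecks the protein, but folding and abundance are normal here.

What catches my eye is that one changed residue would have to represent no catalysis at all. That goes wrong when activity survives unseen by the chosen assay. A PHP enzyme missing a metal-binding histidine can look dead on artificial substrates and still dephosphorylate its kinase, so rescue could be mistaken for scaffolding.

For that to catch me, the native substrate would have to be untested. It's on my list, though, and stays phosphorylated despite plenty of enzyme and time. This mutant qualifies.

I'll do a standard complementation with empty vector, wild type and mutant, measuring polysaccharide and kinase phosphorylation. Failure to rescue will mean that catalysis is probably required. Rescue with the kinase still hyperphosphorylated will support a noncatalytic role.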